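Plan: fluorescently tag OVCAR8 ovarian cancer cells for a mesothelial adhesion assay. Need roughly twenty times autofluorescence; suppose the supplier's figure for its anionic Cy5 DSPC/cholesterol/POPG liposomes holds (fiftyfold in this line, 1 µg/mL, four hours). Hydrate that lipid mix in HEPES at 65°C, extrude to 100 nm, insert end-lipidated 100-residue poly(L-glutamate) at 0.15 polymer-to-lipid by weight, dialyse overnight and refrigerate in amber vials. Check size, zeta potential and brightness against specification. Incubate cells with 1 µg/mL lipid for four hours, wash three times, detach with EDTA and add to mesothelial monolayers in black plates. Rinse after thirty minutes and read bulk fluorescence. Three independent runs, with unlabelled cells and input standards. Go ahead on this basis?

What will an OVCAR8 cell actually touch during those four hours? The supplier's fiftyfold figure, which I accept, describes DSPC/cholesterol/POPG liposomes. The planned particles carry an additional layer of end-anchored polyglutamate. Taking each chain as roughly 15 kDa, I estimate several hundred chains per liposome if insertion is efficient, enough to cover much of the surface with hydrated, negatively charged polymer.

That layer could hinder membrane contact and change the protein adsorption that influences uptake. Polyglutamate coatings can also favour binding to ovarian cancer cells, but I cannot assume that loosely extending chains will do so. Even if they do, particles retained on the surface could shed during handling or alter contact with the mesothelium. The brightness margin is only 2.5-fold, so a moderate loss would miss the target. Size, zeta potential and particle brightness could all pass specification without revealing this, because none measures association with cells.

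The later steps concern me less. Hydration at 65°C is above the DSPC transition, and cold, dark storage suits these vesicles. EDTA spares adhesion proteins from digestion, and integrin function should return in ordinary medium containing calcium and magnesium. Three washes and a thirty-minute assay limit dye transfer to the monolayer. Input standards convert fluorescence into cell numbers, although they cannot rescue a weak signal.

I would make one change: omit the polyglutamate and use the formulation to which the supplier's figure applies. Labelling a single cell line in a dish requires no targeting coat, so the polymer adds risk without a clear benefit. The planned unlabelled cells and input standards will then show whether the twentyfold requirement is met. I cannot be sure the coated particles would be too dim, but I am confident that the fiftyfold figure does not establish their performance.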